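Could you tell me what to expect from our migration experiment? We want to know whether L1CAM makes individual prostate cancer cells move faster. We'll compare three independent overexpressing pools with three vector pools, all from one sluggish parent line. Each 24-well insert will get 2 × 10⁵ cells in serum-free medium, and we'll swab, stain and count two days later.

The familiar worry is a quirk of one clone, but your independent pools take care of that. They would all share any side effect of the manipulation, though, and if the readout responds to that side effect, every replicate will mislead in the same direction. Brain imagers meet this when crossing nerve fibres inflate an MRI measure of water moving beside vessels, so that different wiring passes for different fluid movement.

For you, different adhesion could pass for different speed. That many cells leave essentially no bare membrane, and over two days the L1CAM cells will probably bind into clusters that your swab removes. Don't be surprised by lower counts in all three pools, even if L1CAM makes single cells faster. Not every line behaves this way, but your design couldn't tell.

Since dense, lengthy runs can turn the answer upside down, cut the seeding to about 2 × 10⁴ and fix early, sluggish though the cells are. Test both genotypes at 4, 8 and 16 hours, checking before you swab that they remain mostly single. Make up low numbers with whole-membrane counts and extra inserts. Keep a 2 × 10⁵ set at matching times, report both ratios, and answer your question from the sparse one.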